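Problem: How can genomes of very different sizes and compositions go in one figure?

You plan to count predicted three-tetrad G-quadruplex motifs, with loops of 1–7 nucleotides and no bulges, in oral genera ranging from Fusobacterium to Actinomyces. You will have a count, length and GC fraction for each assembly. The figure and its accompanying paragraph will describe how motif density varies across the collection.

Check what the paragraph will claim. Extra controls are needed when oral genomes are called enriched, because about four in five calls against a genome-wide dinucleotide null are lost against one that preserves composition in 1-kb windows. Your paragraph describes density, which involves no shuffled expectation and no enrichment call. The usual regression on GC content works well for this.

Scan every assembly with the same strand and overlap settings. Divide each count by assembly length in megabases, then fit log(density) = a + b × GC. Zero counts have no logarithm, so show any such genomes separately and state how you handled them.

Plot density on a logarithmic axis against GC, color the points by genus and draw the fitted line. Inspect the residuals for curvature or for single genomes dominating the fit. Describe points above the line as denser than the collection's trend, and call the motifs predicted throughout.

No randomized genomes are required. Make the figure and report the slope and the range of densities.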